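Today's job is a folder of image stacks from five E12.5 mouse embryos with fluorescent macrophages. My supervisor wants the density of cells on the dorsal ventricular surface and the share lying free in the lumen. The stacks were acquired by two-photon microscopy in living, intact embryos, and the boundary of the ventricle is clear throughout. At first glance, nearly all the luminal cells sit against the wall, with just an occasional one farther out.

Can I take these positions at face value? I would doubt them in cryosections or bare stained slices, where processing dislodges macrophages from the open surface, lowering the count and creating false floaters. That is when thick slices need a second embedding in agarose before staining.

These embryos were alive and intact under the objective. Nothing had been sectioned, rinsed or moved onto glass, so there was no step at which the cells could wash away. I can count the stacks as they are.

I will trace the ventricular boundary in three dimensions and calculate its area. Next I will mark each luminal macrophage once, using orthogonal views to decide whether it touches the boundary. Density is the number attached divided by that area. The free share is the number unattached divided by all luminal macrophages in the imaged volume. Each embryo contributes one value for each measure.

I will report the results for the superficial dorsal region that was imaged, and read the cells against the wall as attached.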